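Can every control agree and still mislead? When digests of raw plant material are heated to stop an enzyme, certain soluble sugars lose much of their antibody signal, probably because attached proteins precipitate. Controls heated alike reveal nothing. Any temperature treatment given to everything can hide its own damage.

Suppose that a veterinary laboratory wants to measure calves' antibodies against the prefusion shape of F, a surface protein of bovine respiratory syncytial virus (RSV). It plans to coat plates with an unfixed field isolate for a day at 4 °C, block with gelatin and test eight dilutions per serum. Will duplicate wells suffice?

Every well shares one temperature history, so replication cannot expose what that history removes. Refrigeration corresponds to the heat stop, and prefusion F to the vanishing sugars. Duplicates might agree closely while understating the calves' antibodies.

Many human RSV isolates are, for unknown reasons, less stable at 4 °C than at 20 °C. Sensitive ones can lose much of their prefusion signal in a day while total F stays level. Bovine isolates are only under suspicion, so first compare prefusion and total F signals in triplicate, fresh and after 24 hours at each temperature. Unless cold proves harmless, coat for one to two hours at 20 °C, and judge from those plates' scatter whether duplicates suffice.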